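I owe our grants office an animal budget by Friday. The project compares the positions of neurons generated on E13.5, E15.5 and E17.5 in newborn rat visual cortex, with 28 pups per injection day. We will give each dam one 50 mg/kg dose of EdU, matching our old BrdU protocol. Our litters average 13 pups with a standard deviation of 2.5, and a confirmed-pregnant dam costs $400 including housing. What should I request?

Your cost depends on pups per dam, and that depends on the dose. EdU is more toxic than BrdU, and even one injection above about 25 mg/kg can reduce live births. At 50 mg/kg, a budget built on 13 pups per litter could run out before your groups are filled.

1. Write 25 mg/kg into the proposal. It labels neurons clearly across your injection days with little effect on litters, which saves paying for extra dams. Use it on E17.5 too, since late dosing is not dependable protection. Call the sperm-positive day E0.5.

2. Answer weak staining with better detection. For permeabilized 50 µm floating sections, freshly combine PBS, 5 mM copper sulfate, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM fluorescent azide, in that order. Apply for 30 minutes, after any in situ hybridization.

3. Multiply your colony mean by the fraction retained to get the expected litter size, m. At the revised dose, assume a fraction near one, so m is about 13.

4. For each day, find the smallest n with n × m − 1.645 × 2.5 × √n ≥ 28. Three dams give about 32 pups with roughly 95% assurance. That makes nine dams and a base request of $3,600, provided three independent litters per day suffice for your comparison.

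5. State the uncertainty. Losing a quarter of the pups would raise the cost to about $4,800, and losing half to about $7,200. These are hypothetical cases, because the threshold and loss are poorly defined. Any higher dose needs a pilot that scores lost litters as zero.

6. Buy in batches. Check early births against your records, and verify that early injections mark deep layers and late ones mark upper layers. Small litters with strong signal call for moving toward 10 mg/kg.

Reassess if you add injections or older ages, and do not treat normal births as proof of neuronal health.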